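Why might an enzyme falter with its target right beside it? A protease digesting blood plasma is held back by small solutes, possibly salts, until they are dialysed away. Replicate digests can agree closely and all be low.

Enzymes that detect a sugar polymer from diatoms can give no signal in concentrated culture medium, possibly because other polymers inhibit them. Chromatography makes detection possible. Both samples bring their own interference.

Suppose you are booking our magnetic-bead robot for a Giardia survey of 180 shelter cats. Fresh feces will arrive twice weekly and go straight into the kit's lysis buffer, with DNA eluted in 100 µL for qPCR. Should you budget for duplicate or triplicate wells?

Settle the preparation first, because replicates of a crude sample share whatever hinders the reaction. Feces correspond to the plasma or medium, and polymerase to the hindered enzymes. Direct extraction can leave nearly every cat sample inhibitory, so three wells may agree on a false negative and understate prevalence.

Our cleanup differs in coming before lysis. In a fume hood, using resistant tubes, mix 100 mg of feces with 1 mL of 2:1 chloroform:methanol. Centrifuge, keep all solids, dry at 40°C for ten minutes and extract. Expect three to four cycles less delay.

Pilot washed and unwashed known positives, adopting the wash if inhibition falls and they amplify no later. Then budget a well per extract for added control DNA. If it lags a water control by over one cycle, dilute or repurify before reporting a negative.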